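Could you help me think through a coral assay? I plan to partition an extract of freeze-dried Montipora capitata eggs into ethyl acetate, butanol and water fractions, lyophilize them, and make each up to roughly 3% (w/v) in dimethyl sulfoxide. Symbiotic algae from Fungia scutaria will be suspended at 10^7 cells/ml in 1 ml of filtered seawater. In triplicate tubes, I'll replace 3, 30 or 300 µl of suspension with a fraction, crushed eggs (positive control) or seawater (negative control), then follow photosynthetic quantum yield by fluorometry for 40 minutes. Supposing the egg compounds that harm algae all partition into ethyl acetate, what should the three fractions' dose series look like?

Your additions give 0.3%, 3% and 30% dimethyl sulfoxide. Over 40 minutes, the first should be harmless and the second mild at most. However, 30% is roughly 4 M, enough to injure algae osmotically and disrupt photosynthetic membranes. Neither control contains solvent, so add matched solvent blanks and preferably keep it at or below 1%.

As planned, expect quantum yield to fall sharply in all three fractions at 300 µl, regardless of egg compounds. At 3 and 30 µl, butanol and water fractions should stay near the seawater control, while ethyl acetate should lower yield dose-dependently if sufficiently potent. Only those two doses can identify the active fraction.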